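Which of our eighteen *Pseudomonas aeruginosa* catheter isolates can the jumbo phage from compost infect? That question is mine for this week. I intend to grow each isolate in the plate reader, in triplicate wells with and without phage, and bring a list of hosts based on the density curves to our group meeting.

The reader booking matters most, and I need 24 hours. Certain jumbos lyse this species only once uninfected cultures are stationary, beyond the usual virulence index's window. Mine might too.

I'll divide each whole-day area by its control's, taking under 0.8 as my working definition of sensitive. Separately, I'll note when the running ratio first crosses that line.

Lysate components or induced prophages might also lower density, so I'll use purified phage and seek single plaques on 0.3% top agar, as 0.5% can hide them. I'll list hits without plaques as unconfirmed hosts.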